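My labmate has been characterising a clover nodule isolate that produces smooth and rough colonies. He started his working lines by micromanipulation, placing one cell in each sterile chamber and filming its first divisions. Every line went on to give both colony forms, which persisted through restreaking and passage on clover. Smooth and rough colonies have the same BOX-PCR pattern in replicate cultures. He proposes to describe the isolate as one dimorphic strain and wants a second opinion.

His interpretation is sound. Recurring colony forms can mislead when a colony may have been founded by two attached organisms, which can survive streaking and nodule passage together. That possibility calls for detergent dispersal before any description.

Here, however, each line was seen to begin from one cell, and that cell's descendants produced both forms. There was no partner to carry along, and the matching fingerprints agree with that. Vortexing with deoxycholate would add nothing. He should describe the strain as dimorphic and continue characterising it.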